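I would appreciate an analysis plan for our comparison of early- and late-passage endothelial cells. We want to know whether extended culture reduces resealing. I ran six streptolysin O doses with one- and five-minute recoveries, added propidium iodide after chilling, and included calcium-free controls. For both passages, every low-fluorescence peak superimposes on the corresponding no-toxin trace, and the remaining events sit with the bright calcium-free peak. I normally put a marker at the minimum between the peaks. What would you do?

Place your marker at that minimum, as you normally do, and keep it there across doses and times.

That placement misleads when cells close most of their lesions but still admit a little dye. The low peak then creeps upward, or an intermediate group appears, and leaky cells get counted as sealed. You would then need a marker immediately above the no-toxin peak. Your low peaks superimpose on the unwounded traces, and everything else is fully bright. Since this holds at one minute throughout the dose range, there is no sign of partial resealing for a tighter marker to uncover.

Take the bright percentage, P, and its no-toxin counterpart, P₀, and report 100 × (P − P₀)/(100 − P₀). Use each passage's own background, since the cultures may contain different proportions of dead cells. Plot the two recovery times separately against dose, and check that calcium-free permeabilization is similar before attributing a difference to repair.

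Laboratories have had mixed results with these readouts, so image some attached cells from both passages to confirm the all-or-none pattern.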